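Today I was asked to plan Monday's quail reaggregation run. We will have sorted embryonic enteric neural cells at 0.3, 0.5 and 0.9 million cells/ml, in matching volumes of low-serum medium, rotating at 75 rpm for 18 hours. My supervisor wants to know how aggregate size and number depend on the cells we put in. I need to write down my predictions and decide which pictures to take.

The natural first move is to pick a low-power objective for big clumps in the crowded tube, since cells collide more there. The next is to assume that self-limiting growth makes all the sizes equal. Either would leave me expecting aggregates that are too large and too few.

My two lower densities should look alike, because diameter changes little between about 0.17 and 0.5 million/ml. At 0.9 million I expect smaller aggregates. With little division and similar packing and incorporation, number scales as density divided by mean cubed diameter. Supposing a 15% reduction, tripling input gives 3/0.85³, or roughly five times as many.

I'll try 20× phase contrast on the 0.9 tube, then take enough fields to measure at least 50 aggregates from the 0.3 tube. I'll tile whole samples for counts and log small or loose clusters separately so that they can't vanish from the comparison.

The magnitude is poorly established, so I need a pilot and repeat preparations. If size drops but number merely triples, I'll look for dead or free cells.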